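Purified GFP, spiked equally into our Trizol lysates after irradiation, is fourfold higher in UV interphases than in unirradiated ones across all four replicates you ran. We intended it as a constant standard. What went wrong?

Most likely, the UV interphases trap more free protein because they contain more crosslinked material. GFP added after irradiation cannot have been UV-crosslinked, so it is reporting carryover that your no-UV controls underestimate. Other enriched proteins could therefore be bystanders too.

First check raw intensities across several GFP peptides to exclude a normalization or imputation artifact. If the difference holds, mix equal amounts of SILAC-labeled UV and no-UV cells before extraction, so free protein from both is carried along equally. Using less lysate per mL of Trizol and three or four fully dispersed extractions can reduce carryover, but won't eliminate it. Blot for GFP to check.

Before calling a protein a binder, blot equal aliquots with and without RNase. Crosslinked RNA retards it, so RNase should strengthen the band at its normal mass.

Don't normalize these data to GFP. Keep it as a carryover control, and add a separate standard after the last extraction to track digestion and MS variation.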